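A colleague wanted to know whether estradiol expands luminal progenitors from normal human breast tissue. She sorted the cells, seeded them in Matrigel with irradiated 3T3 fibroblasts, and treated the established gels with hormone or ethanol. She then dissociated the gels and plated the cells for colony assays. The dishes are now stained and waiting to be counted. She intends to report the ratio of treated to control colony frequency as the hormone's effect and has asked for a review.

Irradiated fibroblasts can raise luminal progenitor frequency in Matrigel by themselves, nearly doubling it. Her control may therefore already be stimulated, and a hormone effect that would be about twofold without feeders could look marginal. She should repeat the comparison with densely seeded progenitors alone, which can maintain their frequency for two weeks.

1. Measure the colony frequency of the sorted input.
2. Polymerize 50 µL of phenol red-free, growth factor-reduced Matrigel per well of a 96-well plate, and seed 50,000 progenitors.
3. Culture for seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
4. Remove the extract and treat for seven days with ethanol, 10 nM estradiol, 500 nM fulvestrant, or both drugs. Feeding every two to three days is reasonable, though untested.
5. Dissociate the gels, count viable cells, and run identical colony assays on feeders.

Frequency is colonies divided by epithelial cells plated. To claim absolute expansion, she needs (final frequency × cells recovered) / (input frequency × cells seeded). Vehicle should stay near input, and fulvestrant should remove the estradiol gain. A fall below vehicle could reflect residual estrogen in the matrix or poor viability.

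To confirm signaling, she should give spare established gels 48 hours in phenol red-free medium with 5% charcoal-stripped serum, followed by 24 hours of estradiol or vehicle. She should measure PGR, GREB1, H19 and ESR1 together and consider sampling on treatment day seven too. Estradiol usually induces PGR, but flat PGR and TFF1 alone do not justify rejecting a culture.

The evidence for masking is thin, seeding density may explain part of it, and results are mixed across labs. She can check by repeating every arm with 200,000 feeders at the same epithelial density. If her cells were sorted without preculture, she should first pilot their survival alone.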